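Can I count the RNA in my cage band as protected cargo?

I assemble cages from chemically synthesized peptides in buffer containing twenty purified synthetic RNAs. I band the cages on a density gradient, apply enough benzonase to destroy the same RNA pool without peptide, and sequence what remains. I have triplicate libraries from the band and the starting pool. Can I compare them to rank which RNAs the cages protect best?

Best answer: RNA can band with particles and resist nuclease without being inside them when cellular complexes come through the purification. That is why shells harvested from cells need comparison with the matching fraction from shell-free cells. Your peptides and RNAs are synthetic, so there is no cellular material to carry over.

Go ahead with your comparison. Divide each RNA's share of the band reads by its share of the starting pool, rank the ratios and check agreement across replicates. The result measures relative recovery in protected form, which answers your question.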